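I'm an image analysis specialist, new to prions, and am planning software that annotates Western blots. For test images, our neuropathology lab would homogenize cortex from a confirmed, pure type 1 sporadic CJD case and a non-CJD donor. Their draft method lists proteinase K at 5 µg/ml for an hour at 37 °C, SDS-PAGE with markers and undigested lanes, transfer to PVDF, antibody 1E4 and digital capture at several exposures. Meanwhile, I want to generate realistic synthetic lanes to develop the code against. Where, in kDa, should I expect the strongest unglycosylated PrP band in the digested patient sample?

The textbook position for unglycosylated type 1 PrP after digestion is about 21 kDa, against 19 kDa for type 2. Those sizes reflect cleavage near residues 82 and 97, respectively. However, they normally come from blots using roughly ten or more times this proteinase K concentration and an antibody such as 3F4, so I need to check whether they transfer.

A mixed case would add a 19 kDa band, but this one is confirmed pure type 1. Markers and multiple exposures should handle calibration and saturation. That leaves the antibody and the mild digestion.

The 1E4 epitope begins around residue 97, right at the type 2 cleavage site. The antibody favors fragments trimmed close to that point and detects the longer type 1 fragment comparatively poorly. The darkest band therefore need not represent the most abundant species, because a minor, shorter fragment with an exposed epitope could outshine it.

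Would such fragments be present? At 5 µg/ml, digestion is probably incomplete. That could leave longer products, but I'd expect 1E4 to see those poorly too. It could also spare moderately resistant, shorter forms that routine digestion destroys, which a pure type 1 diagnosis would not exclude. Some of that material might even survive in the donor cortex, so I wouldn't assume the digested control is blank.

My working expectation is that the strongest unglycosylated band will lie at about 19 to 20 kDa, with a weaker or absent band at 21 kDa. I'm only moderately confident, since the balance depends on the tissue and actual enzyme activity. I would center the synthetic band near 19.5 kDa and include a 21 kDa component of adjustable intensity. Before treating the real images as ground truth, I'd ask the lab to probe a duplicate blot with 3F4.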